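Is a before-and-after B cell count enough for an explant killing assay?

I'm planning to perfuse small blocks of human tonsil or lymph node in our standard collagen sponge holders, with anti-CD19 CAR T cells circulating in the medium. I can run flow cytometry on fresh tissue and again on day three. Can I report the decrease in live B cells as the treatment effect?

That number would credit the therapy with cells that simply floated away or died in culture, and sponges worsen both losses. Swap them for 0.5% agarose, using 300 µL at 40 °C around four 3 mm blocks. Let it firm up, perfuse for a day, then circulate your T cells for two more. Don't remove the gel over pore-size worries, as a small number of CAR T cells still reach the tissue and cause detectable depletion. Report live B cells relative to identically embedded tissue from the same donor that received untransduced T cells.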